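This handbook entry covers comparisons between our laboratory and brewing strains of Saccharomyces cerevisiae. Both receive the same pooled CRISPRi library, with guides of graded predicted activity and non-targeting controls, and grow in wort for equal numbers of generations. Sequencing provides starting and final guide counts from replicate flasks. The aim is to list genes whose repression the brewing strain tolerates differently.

Score every gene by both the area between its curves and the fitness difference at zero predicted activity, and accept hits from either.

1. Calculate log2 fold changes relative to the controls and scale activity s from 0 to 1, so that the strains share axes.
2. Fit f(s) = B/(1 + exp(−H(s − M))), where B is the plateau, H the steepness and M the midpoint. Permit negative M and retain flat, depleted curves, because even the feeblest guides can repress.
3. Average f_brewing(s) − f_lab(s) across s. This detects changes in gradual responses.
4. Calculate f_brewing(0) − f_lab(0). Very sensitive genes reach the floor early in both yeasts, so their area stays small even when weak guides separate them.
5. Bootstrap paired guides and flasks for 95% intervals. Adjust both sets of tests together, since each gene gets two chances.
6. List the union, with direction and detecting score. Filtering by area would discard what step 4 recovered.
7. Confirm that several weak guides with measurable counts agree, because one mispredicted guide can shift an intercept.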